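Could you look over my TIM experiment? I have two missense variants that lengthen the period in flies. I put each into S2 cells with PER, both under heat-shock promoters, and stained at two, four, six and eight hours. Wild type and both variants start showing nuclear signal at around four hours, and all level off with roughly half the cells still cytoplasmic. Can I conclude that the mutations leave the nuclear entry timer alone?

Not yet, because your wild type is itself entering poorly. TIM needs importin α1 to take PER into the nucleus, and a subline with too little could make all three constructs look alike. That explanation rests on limited evidence, so test it directly.

1. Blot for importin α1, and transfect wild-type PER and TIM with either empty vector or constitutive, full-length importin α1. Faster or fuller entry means capacity is limiting.
2. If it is, rerun all three TIMs with a fixed importin dose. Keep wells without it, as a surplus might cover a weak defect.
3. Check that PER without TIM, and PER with a TIM nuclear localization signal mutant, remain cytoplasmic despite the supplement.
4. Add fixations at zero, one and three hours. Count at least 100 cells per condition blind, tallying nuclear and uniform cells separately, and compare onset and plateau.

If the wait shrinks, say that import capacity contributes to it. Extra importin does not seem to change the flies' period, so reserve the word "timer" until you have examined their pacemaker neurons.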